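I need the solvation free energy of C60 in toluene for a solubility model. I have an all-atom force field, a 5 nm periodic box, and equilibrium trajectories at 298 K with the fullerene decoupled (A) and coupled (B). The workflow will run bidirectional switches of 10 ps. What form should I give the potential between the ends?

Several molecules must vacate one spot almost simultaneously in this calculation. Collective moves like that tend to fall behind a fast, fixed schedule, and then happen violently. Toluene could stay within the emerging fullerene, or even be shut inside it. Insertion work would be excessive, and a forward estimate would make toluene seem too poor a solvent.

My first candidate is soft-core plus enveloping distribution sampling, using negative s and a moving target E for ΔU = U_B − U_A. State B's forces then get the weight λ/[λ + (1−λ)exp(s(ΔU−E)/kT)], which rises when overlapping solvent holds ΔU above target. In water this clears cavities sooner and dissipates less. For toluene and a hollow solute, treat it as something to test.

Extract ΔU's means μ and standard deviations σ from your trajectories. Move E linearly from μ_A to μ_B, and begin with s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). Run a few switches against linear coupling, checking for lower dissipation and an empty cage. If both hold and the work distributions overlap, proceed with Bennett analysis, including E's motion in the work and adding μ_B afterwards.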